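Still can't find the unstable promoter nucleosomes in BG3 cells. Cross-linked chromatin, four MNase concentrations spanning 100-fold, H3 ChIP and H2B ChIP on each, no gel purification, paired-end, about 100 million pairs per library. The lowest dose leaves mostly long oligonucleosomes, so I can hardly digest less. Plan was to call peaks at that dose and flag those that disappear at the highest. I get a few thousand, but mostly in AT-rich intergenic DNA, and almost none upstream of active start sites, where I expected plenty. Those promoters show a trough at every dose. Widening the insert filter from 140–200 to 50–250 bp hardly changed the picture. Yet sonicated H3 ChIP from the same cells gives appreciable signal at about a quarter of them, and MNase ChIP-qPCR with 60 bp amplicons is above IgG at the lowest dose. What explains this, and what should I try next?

Most likely they are hidden among your short fragments. Even light digestion cuts fragile nucleosomes internally, leaving no nucleosome-sized peak to disappear. Widening the filter fails because intact nucleosomes swamp the scarce short pieces. The AT-rich hits fit MNase's sequence preference.

Split each library into fragments under 140 bp and 140 to 200 bp, checking that the boundary sits just below the mononucleosome peak and no tool discards short inserts. Normalize each class to its own total. At the lowest dose, look for a short-fragment peak inside the promoter trough, in both H3 and H2B, that fades with digestion. Aim for over a million short fragments.

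Call candidates from that track, requiring five fragments and either no overlapping ordinary nucleosome or fourfold more normalized short than mononucleosomal signal. Regress log2(short CPM + pseudocount) on log2 dose and remove the slopes' GC trend with loess. Strongly negative slopes indicate fragility, though they can't distinguish unwrapped nucleosomes from hexasomes or remodeling intermediates. Make fragment length versus midpoint plots too, including +1 and -1.

If no peak appears, your positive results may come from the neighbors, since sonicated fragments and oligonucleosomes reach flanking histones. Size-fractionate the lowest-dose ChIP DNA and repeat the qPCR below 100 bp, from 100 to 200 bp and above 250 bp. Compare with matched input and a known empty site, since beating IgG is a low bar. Signal confined to long fragments supports the neighbor explanation, as does sonicated signal fading in wider troughs and with shorter fragments.

Short fragments detected only by qPCR suggest cleanup losses, so remake those libraries with a single-stranded protocol and high bead ratios. Less likely, cross-linked promoter complexes stayed insoluble, so compare pellet and supernatant by qPCR and sonicate briefly if needed. If it stays ambiguous, H3 ChIP-exo offers resolution without MNase.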